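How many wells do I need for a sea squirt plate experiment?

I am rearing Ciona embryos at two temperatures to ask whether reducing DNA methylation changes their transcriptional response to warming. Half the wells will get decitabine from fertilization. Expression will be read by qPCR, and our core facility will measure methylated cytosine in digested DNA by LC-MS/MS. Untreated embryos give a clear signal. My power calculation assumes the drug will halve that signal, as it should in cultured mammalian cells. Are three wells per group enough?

You cannot tell yet, because the halving is an assumption. In some invertebrate embryos decitabine prevents the first division, and a tolerated cytidine analog may remove only a few percent of methylation. Reading the result by mass spectrometry changes none of this.

First run a plate comparing decitabine, GSK-3484862 at about 5 µM, zebularine at 10, 25, 50 and 100 µM, and matched solvent wells. GSK-3484862 demethylates anemone embryos strongly without obvious damage, but you must check it in Ciona. Use both temperatures and at least three independent crosses, since wells of siblings are not independent replicates.

Score cleavage, gastrulation, survival and tadpole form. Calculate methyldeoxycytidine as a fraction of methylated plus unmethylated deoxycytidine, and subtract treated from control within each cross. Select the lowest dose with a reproducible drop and an intact body plan.

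With mean drop d and standard deviation of paired drops s, about 8(s/d)² + 2 crosses gives 80% power to detect demethylation. The temperature interaction may need more. Remeasure methylation in the final plates, and seek genetic evidence before attributing qPCR changes to it.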